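Formula assignment is meant to turn a mass spectrum of dissolved organic matter into an inventory. According to today's reading, one clean-looking peak may cover several compositions, and rules restricted to the customary elements will never propose those containing chlorine or phosphorus. Fragmentation offers an independent test. What I take from this is that a match can seem unique just because its competitors were never entered.

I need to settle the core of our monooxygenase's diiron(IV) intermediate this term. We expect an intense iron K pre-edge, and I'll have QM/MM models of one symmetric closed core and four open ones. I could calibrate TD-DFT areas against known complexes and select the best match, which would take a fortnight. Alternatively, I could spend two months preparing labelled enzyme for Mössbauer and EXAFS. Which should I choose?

The quick route picks a winner on one criterion from a restricted field, so anything unlisted that scores the same will be reported under another name. Area is my peak mass, and my five models are the permitted elements. With the only closed entry symmetric, and therefore weak, an intense pre-edge is bound to elect an open core, rightly or wrongly.

Adding the missing entry might only reveal a tie. A closed bis-μ-oxo core with badly unequal bridges can reach around four times the symmetric area in calculations, as high as open cores, with no terminal oxo at all.

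So I'll spend the two months, and build distorted closed models meanwhile. They should put the irons about 2.8–3.0 Å apart with very different isomer shifts, perhaps by 0.8 mm/s, though that size rests on one model. Open cores should give 3.2 Å or more and shifts within roughly 0.3 mm/s. I'll make the assignment when both measurements point to the same candidate.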